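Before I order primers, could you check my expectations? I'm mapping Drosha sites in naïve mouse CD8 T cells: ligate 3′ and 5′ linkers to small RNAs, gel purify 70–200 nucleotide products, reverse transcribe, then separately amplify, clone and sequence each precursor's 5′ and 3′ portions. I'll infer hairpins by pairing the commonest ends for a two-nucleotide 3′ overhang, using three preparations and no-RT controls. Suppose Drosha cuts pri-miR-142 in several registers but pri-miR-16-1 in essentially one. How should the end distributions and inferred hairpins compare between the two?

Your two sets of clones will record the ends Drosha leaves on each precursor, so variation in cleavage register should appear in both. Your size window is suitable, since a hairpin of roughly 60 nucleotides plus ordinary linkers falls comfortably inside it.

If you ended up with a wrong hairpin despite consistent preparations and clean no-RT controls, I would look first at the pairing step. Separate amplification loses the information about which ends shared a molecule, so you could join two common ends that rarely coexist. For that to mislead you badly, though, the two cuts would have to vary largely independently. Drosha's two RNase III domains cut the stem in a fixed geometry that normally leaves a two-nucleotide overhang, so the ends tend to move together. Your rule should identify the major species, with less certainty for rare ones. It just can't serve as evidence for the overhang, since you assumed that.

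The other step those controls can't see is trimming or uridylation after cleavage, which could make one register look like several. That mostly affects 3′ ends, however, and wouldn't create a matching set of 5′ ends. I would anchor the registers on the 5′ data and score untemplated tails separately. Expect some 3′ scatter, but probably too little to obscure the contrast.

You should see one dominant 5′ end and one dominant 3′ end for pre-miR-16-1, giving a single hairpin. For pre-miR-142, you should see several recurring ends on each arm, offset in corresponding steps, giving several hairpins with two-nucleotide overhangs. Treat their proportions as approximate, because ligation efficiency varies between ends. Go ahead and order the primers, placing the gene-specific ones far enough inside the hairpin that they don't cover any of the variable ends.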